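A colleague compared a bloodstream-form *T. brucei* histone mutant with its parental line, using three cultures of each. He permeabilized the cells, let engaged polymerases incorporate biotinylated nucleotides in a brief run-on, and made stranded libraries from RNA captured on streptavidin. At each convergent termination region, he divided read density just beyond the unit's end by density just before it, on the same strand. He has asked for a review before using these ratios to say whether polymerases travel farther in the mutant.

The design is suitable, and he can proceed with the libraries he has.

A termination analysis based on one library type deserves a second look when it relies on steady-state antisense. In that setting, poly(A) selection exposes the local effects of losing base J but largely overlooks the broad effects of losing H4v. Ribosomal depletion detects the broad change and misses the peaks, probably because its baseline antisense is so much higher. An unfamiliar mutant would need both.

His RNA, though, was captured through a label added by working polymerases. Recovery does not depend on a poly(A) tail, and accumulated unlabeled antisense is washed away. The choice between two steady-state fractions never arises, and adding them would give a less direct answer to his question.

He should finish the analysis in the ordinary way.

1. He should trim adapters, remove reads from structural RNAs, and retain uniquely mapped reads. A few well-annotated units will confirm the strand orientation.
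2. He should fix the upstream and downstream windows from the annotation and use identical coordinates in both lines. Keeping to convergent regions is sensible, because new initiation at head-to-tail junctions lies on the same strand as readthrough.
3. He should exclude sites with too few upstream reads to give a stable denominator, applying one threshold throughout.
4. For each culture and site, he should calculate the readthrough index as downstream reads per kilobase divided by upstream reads per kilobase. Library depth cancels in this ratio.
5. He should compare indices between lines with cultures as the replicates, correcting for multiple testing if he names individual sites.
6. He should inspect the tracks to confirm that any extra downstream signal continues from the unit itself.

A reproducibly higher index with continuous coverage would support his reading that more engaged polymerase extends beyond the normal stopping region.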